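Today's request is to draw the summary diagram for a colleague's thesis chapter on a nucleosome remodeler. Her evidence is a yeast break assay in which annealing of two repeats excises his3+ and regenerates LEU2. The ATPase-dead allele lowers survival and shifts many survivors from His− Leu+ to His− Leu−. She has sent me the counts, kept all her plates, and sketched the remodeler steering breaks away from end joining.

A quick drawing would show a pathway switch that may not exist. Her Leu− colonies could contain perfectly regenerated LEU2, since growth on a replica can fail after successful annealing. Before drawing that arrow, I need junction sequences from 10–20 double negatives per strain, picked off nonselective plates. I will credit annealing with the share that has intact LEU2 and the expected deletion, and draw end joining only if its junctions appear. I also want qPCR time courses of product and cutting. Normal junctions arriving late, despite normal cutting, would make the caption "promotes timely annealing."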